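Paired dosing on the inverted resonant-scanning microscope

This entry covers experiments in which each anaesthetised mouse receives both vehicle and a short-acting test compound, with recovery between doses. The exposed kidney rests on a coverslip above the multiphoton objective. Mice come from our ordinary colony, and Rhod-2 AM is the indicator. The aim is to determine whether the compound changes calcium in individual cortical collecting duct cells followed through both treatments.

1. Stabilise the kidney where a micromanipulator can reach the surface you will image. The dye must go in by micropuncture. Subcapsular injection stains proximal tubules while largely missing collecting ducts, with or without sulfinpyrazone, and empty cells look unresponsive.
2. Dilute Rhod-2 AM from DMSO to about 100–200 µM in saline. Use a sharp pipette with a tip a few micrometres wide to limit injury.
3. Inject a filterable green tracer intravenously. Distal segments reveal themselves by filling late.
4. Enter one, or the interstitium alongside, and infuse slowly. Go deeper if a capsular blister forms. Treat several sites because uptake is patchy.
5. Withdraw, turn the loaded surface onto the coverslip, and allow about 30 minutes for ester cleavage.
6. Find branching ducts with cobblestone epithelium. Require ongoing flow and cytoplasm distinctly brighter than in uninjected regions, since proximal staining proves nothing about ducts. Reject injured cells and mitochondrial speckling. Support for this route is qualitative and comes from one laboratory, so tune dose and site by these checks.
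7. Pilot the whole session without compound, because long recordings are unvalidated. If the signal drifts, shorten the session or use a genetically encoded indicator.
8. Average frames to about 1 Hz, randomise treatment order, and precede each dose with a baseline as long as its response window. Cells can spontaneously reach about three times resting brightness, so a peak after dosing may be coincidence.
9. Calculate (F − background)/(F₀ − background), taking F₀ between peaks so that activity does not inflate it. Compare changes in mean signal and peak frequency between compound and vehicle, with the mouse as the replicate.
10. Measure luminal diameter throughout, because altered flow could shift calcium indirectly.
11. Finish with local ATP to test whether silent cells can respond. Do not rely on the percentage responding, which probably reflects uneven loading.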